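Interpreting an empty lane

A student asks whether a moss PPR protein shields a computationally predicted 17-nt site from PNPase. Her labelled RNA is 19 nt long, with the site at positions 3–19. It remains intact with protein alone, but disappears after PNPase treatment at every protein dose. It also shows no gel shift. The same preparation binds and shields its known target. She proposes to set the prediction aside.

Her reading is sound. Complete digestion can mislead when a 3′ tail lets PNPase engage and continue through a bound site. The remedy then is to end the RNA 0–1 nt after the site and measure full-length survival. Here the site already reaches the last nucleotide, so there is no tail to blame.

She should report no detectable binding or protection under these conditions and test the next candidate. Because laboratories report mixed effects of tails, any later negative on a tailed RNA should be checked against a trimmed version.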